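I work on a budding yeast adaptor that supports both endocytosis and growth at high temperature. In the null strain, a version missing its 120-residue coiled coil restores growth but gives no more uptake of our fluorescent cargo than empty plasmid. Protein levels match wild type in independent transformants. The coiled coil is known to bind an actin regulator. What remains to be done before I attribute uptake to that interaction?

Uptake might depend on a stretch next to the coil that your deletion left present but unusable. Good expression and rescued growth cannot rule this out.

First, ask whether truncations without the coil support uptake. Success would make the coil nonessential. Next, scan the coil and both adjoining regions with roughly 15-residue deletions, skipping nothing, to find which stretch is required.

Wherever function fails, insert unrelated sequence of the original length. Recovery suggests a spacer, whereas continued failure suggests that sequence matters. Judge uptake and growth independently. Name a partner only after this mapping.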